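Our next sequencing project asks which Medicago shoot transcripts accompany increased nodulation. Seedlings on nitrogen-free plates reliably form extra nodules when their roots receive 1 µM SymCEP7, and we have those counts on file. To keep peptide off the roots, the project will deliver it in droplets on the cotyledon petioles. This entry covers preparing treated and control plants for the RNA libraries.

1. Use 10 nM as the provisional treatment. On petioles, 10 pM to 10 nM promotes nodulation, 100 nM has no detectable effect, and 1 µM reduces and delays it. Keeping the root concentration would mean sequencing plants with the opposite phenotype.

2. Before ordering libraries, test water and tenfold dilutions from 1 µM to 1 pM, because growing conditions may shift the range. Allow about 24 plants per dose and repeat independently.

3. Give four-day-old seedlings 10 µl, topped up daily for five days. Slope the agar, keep shoots clear of it, and avoid runoff so that roots stay untreated.

4. Begin by inoculation, since the susceptible root zone responds only briefly. Starting a day later appears ineffective, although timing evidence is thin. A delayed group will check this.

5. Count nodules early and at 14 days to reveal delay. Compare each dose with water using two-sided tests, because a monotonic fit conceals the reversal.

6. Sequence at a dose that increased counts. First confirm that 10 nM raises shoot miR2111 precursors after 48 hours in wild type but not in cra2 mutants, which ties the response to the receptor.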